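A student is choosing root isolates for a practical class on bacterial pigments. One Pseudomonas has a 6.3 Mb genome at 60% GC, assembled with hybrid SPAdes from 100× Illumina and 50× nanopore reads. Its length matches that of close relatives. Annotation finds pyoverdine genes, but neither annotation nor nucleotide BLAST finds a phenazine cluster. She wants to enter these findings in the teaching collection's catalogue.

**1. What is the usual approach, and where is it weak?**

One searches the hybrid assembly, but no search finds omitted sequence. Assemblers that start from Illumina reads inherit their gaps, so extreme GC can cost whole clusters, even with deep PCR-free libraries and abundant long reads. Beyond 70% GC, over a tenth of a genome may be lost. Such cases need a separate long-read assembly, polished if necessary and compared by nucleotide alignment.

**2. Does that weakness matter for this isolate?**

There is no reason to expect it. At 60% GC, short reads generally represent the genome well, and hybrids can be nearly complete across roughly 30–68%. She can use the assembly she has.

**3. What should she record?**

She should write "pyoverdine genes present; phenazine cluster not detected in this hybrid SPAdes assembly" and proceed with the class. Because findings on completeness differ among laboratories, her routine checks should include mapping the nanopore reads back and confirming that few good reads remain unaligned.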